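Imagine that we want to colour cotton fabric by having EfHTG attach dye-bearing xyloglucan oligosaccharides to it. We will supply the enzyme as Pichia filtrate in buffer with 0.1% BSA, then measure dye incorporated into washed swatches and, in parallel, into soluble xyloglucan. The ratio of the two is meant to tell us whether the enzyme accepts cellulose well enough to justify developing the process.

Let C(b) and S(b) be blank-corrected incorporation into cellulose and xyloglucan at BSA concentration b. The ratio is R(b) = C(b)/S(b), so

R(3%)/R(0.1%) = [C(3%)/C(0.1%)] ÷ [S(3%)/S(0.1%)].

For EfHTG, the second bracket is near one. On paper, the first is well above one, so BSA does not cancel, and a low ratio need not mean that cellulose is a poor donor. Fabric may behave likewise, which makes it worth checking.

Measure all four terms in triplicate against heat-inactivated blanks. If cotton incorporation rises, try percent-level BSA for both donors, and assess the process using R with b stated.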